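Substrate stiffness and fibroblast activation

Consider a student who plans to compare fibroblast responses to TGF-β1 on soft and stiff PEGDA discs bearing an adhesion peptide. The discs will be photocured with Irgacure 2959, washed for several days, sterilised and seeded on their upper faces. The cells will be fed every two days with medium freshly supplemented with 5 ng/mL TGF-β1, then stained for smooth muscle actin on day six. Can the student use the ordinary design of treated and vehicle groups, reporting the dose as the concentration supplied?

The ordinary design is appropriate. Dilute cytokines cause a particular difficulty when they are in the precursor during photocuring and must later leave the gel. At tens of µg/mL, TGF-β1 or IL-4 cured into 4 kDa PEGDA with Irgacure 2959 yields less than 2% in detectable form in PBS, probably partly through damage by radicals. Complete release of concentrated lysozyme from 575 Da PEGDA offers no assurance against this. Such work calls for a pilot with the actual cytokine, checks on activity and on curing and handling losses, and, if cure or gel is implicated, a comparison with soak-loaded blanks in matching medium.

Here, TGF-β1 arrives in the feed, days after polymerisation, and the cells lie on the surface. It meets no illuminated initiator, is absent while the network forms, and need not cross the mesh to reach its receptors. Whether damage, tethering or trapping explains poor release, this experiment does not depend on release at all. The student should proceed in the usual way.

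1. Cure, wash and sterilise the discs, and measure the stiffness of swollen spares from each formulation.
2. Seed equal numbers of cells and confirm comparable attachment, since cell density influences activation.
3. Reconstitute and store TGF-β1 according to the supplier's directions, using single-use aliquots.
4. Assign discs of each stiffness to TGF-β1 or vehicle, and feed all groups with equal volumes on the same schedule.
5. Fix and stain on day six, and image every group with the same settings.
6. Repeat with independent cell preparations, and compare the difference between treated and vehicle groups across the two stiffnesses.

Neither a release pilot nor a soaking step is needed. Run the experiment as planned and report the treatment as 5 ng/mL TGF-β1 supplied in the medium.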